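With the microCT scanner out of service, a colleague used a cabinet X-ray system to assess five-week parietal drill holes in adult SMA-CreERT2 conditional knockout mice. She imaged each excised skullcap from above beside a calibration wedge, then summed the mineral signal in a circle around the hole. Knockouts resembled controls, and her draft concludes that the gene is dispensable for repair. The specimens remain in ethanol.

That conclusion is premature. A radiograph adds together every layer in the beam, including old cortex and dural new bone. The latter makes up about three fifths of repair and largely escapes this driver, so even halving the rest removes only a fifth of new bone.

She should decalcify the skullcaps, section through each hole's center, and outline outer, leading-edge and dural new bone individually. Her main genotype tests belong wherever injured reporters on the same tamoxifen regimen show recombination, normally the first two sites. Summed mineral becomes supporting information.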